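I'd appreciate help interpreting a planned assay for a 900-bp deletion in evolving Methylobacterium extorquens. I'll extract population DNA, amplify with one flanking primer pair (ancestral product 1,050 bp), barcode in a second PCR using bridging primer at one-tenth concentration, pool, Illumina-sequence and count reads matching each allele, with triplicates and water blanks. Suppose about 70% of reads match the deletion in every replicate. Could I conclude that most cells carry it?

No. A result of 70% deletion reads could easily come from a population in which only a small minority of cells carry the deletion.

The deletion allele gives a 150 bp product, which competes with a 1,050 bp ancestral product. Short templates generally amplify more efficiently, particularly with GC-rich DNA such as that of Methylobacterium, and the advantage compounds through both PCRs. Illumina clustering then strongly favours short fragments again. Bead cleanup might remove some short product, but you cannot rely on it to cancel these effects.

An overall bias of only about 2.3-fold would turn a 50:50 population into 70% deletion reads. As a rough illustration, a 10% advantage per cycle over 25 cycles gives an elevenfold bias, so your result would correspond to a true frequency of about 18%, even before allowing for clustering. Triplicates share this bias and will agree with one another, while water blanks only test for contamination. You could conclude that the deletion is present, but you would not know its frequency.

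To measure that, use digital PCR with similarly sized short amplicons, one spanning the deletion junction and one within the deleted region. Alternatively, plate the population and genotype about 100 colonies, which gives the frequency to within roughly ten percentage points. If you keep sequencing, redesign the primers so that both alleles give products of similar length, and calibrate with known mixtures of ancestral and deletion genomic DNA.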